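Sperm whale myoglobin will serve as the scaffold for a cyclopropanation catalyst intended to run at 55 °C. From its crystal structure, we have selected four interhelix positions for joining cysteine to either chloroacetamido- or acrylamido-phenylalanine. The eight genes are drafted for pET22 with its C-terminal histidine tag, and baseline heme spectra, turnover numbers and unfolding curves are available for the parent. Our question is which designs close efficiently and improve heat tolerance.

Constructs. All genes, including the parent, will end before the tag. Tagged, nickel-purified myoglobin carrying these electrophiles can oligomerize at good sites, confounding our comparison. This is a precaution based on sparse evidence, which we can check by also preparing one design tagged.

Preparation. Cells will be lysed in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. Clarified lysate will go onto SP Sepharose Fast Flow, with a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min. Full-length fractions will be concentrated on a 10 kDa filter, kept overnight near pH 8.5 to promote stapling, and exchanged into 50 mM potassium phosphate, pH 7.0. No design will be scored earlier.

Closure. We will report the faster, stapled gel band as a fraction of lane intensity. Chloroacetamide closure removes 36 Da. Acrylamide closure is mass-neutral, so we will add iodoacetamide and read a 57 Da gain as unreacted cysteine.

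Selection. After Superdex 75 removes any dimer, we will compare melting temperature, heme retention and turnover, since complete closure guarantees neither stability nor activity.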